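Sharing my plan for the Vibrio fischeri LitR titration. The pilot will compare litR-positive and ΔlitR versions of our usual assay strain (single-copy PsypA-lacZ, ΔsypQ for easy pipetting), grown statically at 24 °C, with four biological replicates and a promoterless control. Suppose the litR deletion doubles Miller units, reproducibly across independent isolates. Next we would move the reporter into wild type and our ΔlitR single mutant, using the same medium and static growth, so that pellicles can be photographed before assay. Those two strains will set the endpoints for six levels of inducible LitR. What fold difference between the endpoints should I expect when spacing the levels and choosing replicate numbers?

The tempting number is twofold, so I am asking whether the pilot measures the same contrast as your endpoints. Medium, temperature and reporter stay the same, and independent isolates make a stray mutation unlikely. The promoterless control handles background activity. What changes is sypQ, which is needed to make the Syp polysaccharide that holds cells together.

In the pilot, both strains should remain comparatively dispersed. With sypQ intact, I would expect the litR mutant to form a stronger pellicle than wild type, since LitR restrains biofilm formation. Your endpoints would then differ in how the cells live as well as in LitR. In a static culture, cells in a surface film experience different oxygen, nutrients and local density from those below, and any of these could alter syp transcription or accumulated enzyme. Blocking polysaccharide assembly might also affect envelope signaling, so I cannot assume that ΔsypQ leaves the promoter's response untouched.

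The measurement changes too. Clumps distort the optical density in the Miller denominator and can permeabilize poorly, while sampling beneath a pellicle may miss the most active cells. These errors would fall mainly on the mutant and could push the ratio either way. More replicates would not remove them, and the pilot's variance would probably be too optimistic.

I therefore would expect about twofold only in the ΔsypQ background. With sypQ intact, there is a real risk that the difference shrinks or disappears, although I cannot confidently predict its size or direction. Before fixing the six levels, measure the actual wild type and single mutant alongside the pilot pair, harvesting and dispersing whole cultures and normalizing to total protein. Set the spacing and replicate numbers from that difference and its variance.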